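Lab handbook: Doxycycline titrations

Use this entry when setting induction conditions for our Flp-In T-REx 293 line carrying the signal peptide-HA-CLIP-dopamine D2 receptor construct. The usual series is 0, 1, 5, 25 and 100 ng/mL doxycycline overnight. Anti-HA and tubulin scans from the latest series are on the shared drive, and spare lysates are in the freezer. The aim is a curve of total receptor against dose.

A curve drawn from those scans could omit most receptor, because anti-HA can miss the mature, N-glycosylated form even when denatured.

1. Reblot with anti-SNAP/CLIP to detect both forms, including parental lysate to expose nonspecific bands.
2. Include cells given about 6 µM tunicamycin throughout induction. Blocking glycosylation identifies the mature band by replacing it with a faster one.
3. Plot background-subtracted (mature + immature) / tubulin, since the immature share may change with dose.
4. Accept anti-HA only if both antibodies give matching patterns on identical lysates, because how widely this problem occurs is unknown.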